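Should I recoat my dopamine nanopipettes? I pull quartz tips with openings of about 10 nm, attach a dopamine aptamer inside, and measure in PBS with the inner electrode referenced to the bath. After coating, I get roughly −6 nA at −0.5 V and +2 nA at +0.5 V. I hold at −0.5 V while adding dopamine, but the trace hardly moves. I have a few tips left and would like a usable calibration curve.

Your tips pass three times more current at negative bias, which puts your holding voltage on the high-current branch. A working sensor can look flat there, so try +0.5 V before recoating.

When the aptamer layer contracts, its fixed charge becomes denser and strengthens rectification, raising the large current and lowering the small one. The tighter layer is also thought to slow ions, lowering both. These effects roughly cancel where you are recording and add at the opposite polarity.

1. Run full sweeps and compute r = log10(|I(+V)|/|I(−V)|). Yours is about −0.5, as expected after successful coating.

2. Confirm how your tethered aptamer moves, using molecular dynamics or a quartz crystal microbalance. A frequency rise on binding suggests contraction and water loss. Expect a height change of around 1 nm, and do not infer its direction from the target's charge.

3. Keep the pore radius near the layer thickness, about 5 nm. A 20 nm opening can lose the response.

4. Most importantly, calibrate (I − I0)/I0 near +0.5 V, where I0 is the current in blank buffer. Contraction should give a drop on the order of 10%, whereas expansion would give a rise. Find the working range by titration, since the response can saturate well below the solution dissociation constant and need not follow an equilibrium isotherm.

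5. If you simulate the tip, represent the DNA as a charged, ion-permeable layer. For a thickness change from h0 to h, use both ρ = ρ0·h0/h for charge density and D = D0·h/h0 for diffusivity. Charge alone underpredicts the signal.

6. Save sweeps at every concentration. Contraction should make r more negative with little trend at −0.5 V, and a scrambled-sequence tip should not respond.

The evidence is limited to two aptamers on one pipette design. The diffusivity scaling is assumed and the model is only qualitative, so compare polarities again if you change geometry, salt or surface charge.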